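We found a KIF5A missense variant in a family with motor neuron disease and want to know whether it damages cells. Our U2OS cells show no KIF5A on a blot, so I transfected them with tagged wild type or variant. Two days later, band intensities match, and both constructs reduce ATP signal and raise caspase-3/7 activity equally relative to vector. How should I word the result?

Writing "no added toxicity" could dismiss a harmful variant. Your cells probably express the paralog KIF5B, so wild-type KIF5A might kill through excess combined activity, hiding a difference. That is only a possibility, but you can test it. Blot for KIF5B and, if it is plentiful, transfect vector, wild type and variant a day after control or KIF5B siRNA. Use a verified knockdown that vector cells tolerate, and divide by the corresponding vector reading. If depletion rescues wild-type wells while variant wells still die, you have support for a toxic gain of function.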